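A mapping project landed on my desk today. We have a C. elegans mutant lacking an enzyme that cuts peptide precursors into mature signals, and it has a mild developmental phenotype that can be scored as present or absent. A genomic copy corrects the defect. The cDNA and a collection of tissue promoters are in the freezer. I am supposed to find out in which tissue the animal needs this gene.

My first instinct is to restore the gene in the peptide-producing cells and stop if that works. But that only shows that those cells can supply enough enzyme. Convertases sometimes rescue from elsewhere, possibly because they are released, and gut expression can rival neuronal expression in insulin-dependent dauer formation. I cannot count on that either. Labs get different answers, nobody knows why, and some traits are rescued only from specific neurons. I need to check mine.

Since the phenotype is mild, I will sensitize it by removing a redundant ligand. After mapping enzyme and substrate expression separately, I will put the cDNA into the substrate's tissue, the enzyme's other native tissues and one tissue that normally lacks it. Any might work, so siblings without the transgene are my negative controls.

My score will be (M − T)/(M − B), using phenotype frequencies for the double mutant, transgenics and sensitized background, respectively. Rankings must wait until I have compared expression levels.

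The actual answer will rest on removing the endogenous gene tissue by tissue, backed by single-copy rescue. I should start those strains first.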